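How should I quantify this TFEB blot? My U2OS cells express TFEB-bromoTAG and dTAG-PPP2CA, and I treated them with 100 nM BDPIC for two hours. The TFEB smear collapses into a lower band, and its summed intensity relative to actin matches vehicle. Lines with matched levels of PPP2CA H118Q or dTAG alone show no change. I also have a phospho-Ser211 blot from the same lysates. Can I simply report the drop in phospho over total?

Divide the phospho-Ser211 signal by total TFEB in each lane, boxing the whole smear for the total, and express that ratio relative to vehicle. The usual analysis is right here.

The time to worry is when a chloroalkane compound, such as PhosTAC7 or HDPIC, bridges HaloTag and dTAG. These can deplete the Halo fusion as the dose rises without detectably dephosphorylating it. TFEB-Halo then fades in place, and a phospho blot read alone looks like success. That is why tags and ligands need validating for each target.

You are using bromoTAG with BDPIC, a non-covalent bridge through which the same phosphatase dephosphorylates TFEB rapidly. There is no chloroalkane in your experiment, and your total signal is steady. Your control lines also show that the shift needs both compound and active enzyme.

Go ahead with your current constructs. Use unsaturated exposures, calculate percentage dephosphorylation as 100 × (1 − treated ratio/vehicle ratio), and plot each biological replicate. Show the total blot alongside so that readers can see the shift.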